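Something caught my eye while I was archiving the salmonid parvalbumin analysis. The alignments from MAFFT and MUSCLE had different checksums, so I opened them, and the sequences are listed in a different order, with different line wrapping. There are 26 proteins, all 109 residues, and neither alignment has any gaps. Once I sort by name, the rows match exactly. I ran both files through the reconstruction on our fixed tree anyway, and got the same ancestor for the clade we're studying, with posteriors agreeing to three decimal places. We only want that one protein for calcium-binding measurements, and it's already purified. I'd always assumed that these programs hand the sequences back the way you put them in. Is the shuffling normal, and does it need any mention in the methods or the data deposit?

Yes, the shuffling is normal, and your two alignments are the same. MUSCLE generally groups similar sequences together in its output, while MAFFT keeps the input order unless run with --reorder, which some web servers and wrappers set for you. Either order or line wrapping will change a checksum. Reconstruction programs match sequences to the tree by name, so neither affects your ancestor.

The order needs no mention. In the methods, give the versions and settings, and say something like "MAFFT and MUSCLE produced identical, gap-free alignments of 26 sequences and 109 positions." Deposit the file used for the reported reconstruction, along with the tree, ancestral sequence and posteriors. One alignment is enough, and you can go ahead with the calcium-binding measurements.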